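Cell fractionation is meant to reveal which proteins sit on chromosomes. Cells are broken open, and the chromosomal material is pelleted and washed. The gene regulator YAP1 slips off along the way and appears mostly soluble, while tightly bound histones look normal. A preparation can therefore keep its framework and shed its passengers.

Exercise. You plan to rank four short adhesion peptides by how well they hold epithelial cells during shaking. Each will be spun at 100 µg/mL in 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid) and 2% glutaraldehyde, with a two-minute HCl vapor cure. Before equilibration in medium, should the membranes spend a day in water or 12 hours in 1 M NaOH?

Solution. The ingredient being compared must survive a bath with nothing known to anchor it. Cured fibers endure as histones do, whereas blended peptides drift away like YAP1. After water, expect attachment resembling that on plain PVA. All four candidates could be dismissed without having been tested.

YAP1 is preserved by crosslinking beforehand, but here the crosslinking cure does not secure the peptide. What does is 1 M NaOH as the very first soak. Why is unknown, and covalent attachment has not been shown.

Transfer the dry membranes, including peptide-free controls, straight into the corrosive base for 12 hours at room temperature, then wash with medium until the pH matches fresh medium. No coupling step is needed. Check beforehand that each candidate tolerates alkali, and if one does not, consider coupling the whole set after washing.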